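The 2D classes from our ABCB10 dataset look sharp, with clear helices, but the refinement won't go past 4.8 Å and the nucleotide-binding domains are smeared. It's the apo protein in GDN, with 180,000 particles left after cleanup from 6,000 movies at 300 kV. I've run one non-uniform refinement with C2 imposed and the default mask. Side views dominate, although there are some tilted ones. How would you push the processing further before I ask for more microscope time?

My best bet is that the NBDs are moving, as expected for apo ABCB10, and that C2 is averaging different, possibly asymmetric openings. Dominant side views are usually fine if they cover rotations around the membrane normal, so I'd hold off on more microscope time.

Assuming you're in cryoSPARC, I'd work in this order:

1. Rerun non-uniform refinement in C1 and check local resolution and Orientation Diagnostics. A good membrane domain with poor NBDs suggests motion, uniformly poor density suggests junk or misalignment, and directional streaking with cFAR below about 0.5 suggests missing views.

2. Run ab initio with three or four classes in C1, with initial and maximum resolutions around 12 and 6 Å so that helices drive the sorting. Follow with two or three rounds of heterogeneous refinement, including junk classes.

3. Refine each good class with an initial low-pass of 8 to 12 Å, checking that the mask doesn't clip the NBDs. Compare C1 and C2, keeping symmetry only if the density improves. A consistent 60,000 particles can beat the full stack.

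4. Run 3D variability with three modes filtered to 6 to 8 Å. If the NBD separation varies, use 3D classification without alignment into four to six classes and refine them separately.

5. Locally refine the membrane domain with a soft mask excluding most of the micelle, using Gaussian priors of about 3 degrees and 2 Å. For the NBDs, try C2 expansion and focused classification, since one NBD is probably too small to align alone. Avoid global refinement after expansion, as duplicates can inflate the FSC.

6. Once near 4 Å, try reference-based motion correction and CTF refinement.

If a clean class is still improving with particle number, repick with Topaz, then collect more, tilting 20 to 30 degrees only if views are missing. If the motion is continuous, try 3DFlex. Well-resolved NBDs may ultimately need a conformation-selective binder or, if apo isn't essential, nucleotide trapping.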